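Ten staphylococci stuck together grow into one colony on agar. Split them into pairs and they give five. An enzyme that loosens biofilm clusters therefore probably raises colony counts without adding a living cell, and may hide the extra killing that it helps an antibiotic achieve.

Purified gene delivery vectors show the opposite change. Without serum proteins they gather into clusters, probably held by envelope sugars, and light scattering sizes each cluster as one oversized particle. Neither measurement can tell how many members an object has.

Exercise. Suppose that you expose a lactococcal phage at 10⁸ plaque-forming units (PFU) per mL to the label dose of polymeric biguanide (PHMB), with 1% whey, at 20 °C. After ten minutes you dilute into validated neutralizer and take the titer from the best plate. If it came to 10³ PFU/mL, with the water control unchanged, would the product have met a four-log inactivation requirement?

Solution. The calculation equates one plaque with one survivor, and such equations fail whenever treatment changes how individuals are packaged. The phages correspond to the cocci and the plaque to the colony. If they cluster as the vectors do, survivors will be undercounted. Clumps of 100 would make a failing three-log kill look like the five logs seen here.

The requirement has not been shown to be met, because PHMB can aggregate phages while leaving them intact. Validating the neutralizer involves no exposure to active product, so it cannot exclude this. Nor can you borrow the enzyme or the serum, as there is no validated way to disperse these clumps.

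Run three trials, sampling before addition and at 2, 10, 20 and 30 minutes, and plate consecutive tenfold dilutions. Of N plaques on two adjacent, equally plated dilutions, the weaker should hold about N/11, with standard deviation 0.29√N. Titers should not rebound beyond the control's scatter. If either test repeatedly fails, withhold the log reduction and give the highest well-supported titer at or after ten minutes as minimum survival. If both pass, report PFU reduction and seek electron microscopy.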